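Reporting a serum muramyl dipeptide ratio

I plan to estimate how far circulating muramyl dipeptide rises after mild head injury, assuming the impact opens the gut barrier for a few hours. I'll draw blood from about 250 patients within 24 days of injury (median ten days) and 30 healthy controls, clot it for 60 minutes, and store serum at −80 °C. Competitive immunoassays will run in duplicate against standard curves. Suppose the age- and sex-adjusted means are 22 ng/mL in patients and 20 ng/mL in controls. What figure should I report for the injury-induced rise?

The subtraction gives 2 ng/mL, or 10%, but whether that measures the rise depends on what remains when you draw blood. You are assuming a leak lasting a few hours, and muramyl dipeptide is a small, water-soluble molecule that the kidneys clear rapidly, on a rough timescale of minutes to hours. Even with a generous twelve-hour half-life, your median sample comes about twenty half-lives later, leaving around a millionth of the excess. Continued leakage or slow release from tissue peptidoglycan could sustain a signal, but that would be a different quantity from the acute rise.

Most patients will therefore have returned to baseline, however high they peaked. The small gap could come from a few early samples diluted among many late ones, or from background differences between patients and controls. With only 30 controls, it could also be chance.

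You shouldn't report any figure as the injury-induced rise. Report an adjusted patient-to-control ratio of 1.10, with its confidence interval, at a median of ten days after injury, and state that it neither estimates nor limits the acute increase. To measure that, draw blood within the first few hours, repeat over the first day or two, and take a later sample as each patient's baseline.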